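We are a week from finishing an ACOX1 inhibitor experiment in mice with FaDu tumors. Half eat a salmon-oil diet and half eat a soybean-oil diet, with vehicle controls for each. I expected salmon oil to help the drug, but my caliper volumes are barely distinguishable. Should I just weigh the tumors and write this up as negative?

Measure the surviving cancer first. With fish oil, ACOX1 inhibition may remove cancer cells while fluid and necrosis preserve size and probably weight.

Bisect, drain and weigh every tumor. Stain at least three evenly spaced levels for pan-keratin and nuclei, locating necrosis by adjacent H&E. Score whole sections blind, even torn ones. Divide the area of non-necrotic, keratin-positive cells with intact nuclei by all tissue area, excluding skin and gaps, then multiply by drained weight. Use this burden to compare drug with vehicle on each diet, testing the interaction on log values.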